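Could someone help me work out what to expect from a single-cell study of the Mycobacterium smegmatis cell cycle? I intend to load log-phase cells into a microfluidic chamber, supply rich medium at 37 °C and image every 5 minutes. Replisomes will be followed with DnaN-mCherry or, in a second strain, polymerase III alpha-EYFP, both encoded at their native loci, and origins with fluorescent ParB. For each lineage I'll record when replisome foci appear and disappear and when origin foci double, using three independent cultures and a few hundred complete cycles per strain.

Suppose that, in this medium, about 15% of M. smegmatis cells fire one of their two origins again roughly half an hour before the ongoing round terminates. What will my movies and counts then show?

I start from what makes a focus: enough tagged molecules held in one place to stand out from the background. DnaN marks clamps loaded on DNA, alpha marks the polymerase, and ParB marks the region around the origin once copies have moved far enough apart to resolve. Half an hour is about six frames, so the overlap should be well sampled.

What would I see without any reinitiation? The two forks of one round can separate and rejoin, giving two replisome spots, so an extra spot alone would not convince me. But fork splitting leaves the cell with only two origins. A real refiring should produce a new, persistent focus near one ParB spot, away from the old replisomes, followed by duplication of that spot. Splitting would be unlikely to mimic that whole sequence.

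I also wonder whether clamps lingering after termination could create a false overlap. They would have to persist for about half an hour, whereas I would expect a lag of minutes, and the alpha strain provides a check. Alpha-EYFP will probably be dimmer, so it may lose a frame or two at either end, but that should not erase the event.

I would therefore expect your movies to show the reinitiation in both strains. In most cycles, one ParB focus will become two, and the replisomes will disappear before the next round starts. In about 15%, or roughly 45 of 300 cycles, a new replisome focus will appear at one origin about six frames before the old one vanishes. That origin will double after a short segregation delay while its sister stays single, giving three ParB foci. These cells will have no replisome-free gap between rounds, and the daughter inheriting the refired chromosome should be born already replicating. I would log each focus separately so that overlapping rounds are not scored as one long round.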